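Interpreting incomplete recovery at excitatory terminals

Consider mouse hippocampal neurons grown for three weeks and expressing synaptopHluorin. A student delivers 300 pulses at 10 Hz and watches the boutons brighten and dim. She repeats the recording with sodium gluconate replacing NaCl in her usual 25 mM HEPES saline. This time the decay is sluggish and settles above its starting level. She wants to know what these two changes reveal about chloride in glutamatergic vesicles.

The two changes need separate tests. Once chloride is scarce, proton delivery appears to be limited, and buffer enclosed at endocytosis determines how far the pH falls. Holding HEPES constant leaves this dependence hidden.

The student should cross three anions (chloride, gluconate and methanesulfonate) with two HEPES concentrations (5 and 25 mM). She should introduce solutions just before imaging and set aside boutons that take up a luminal VGAT antibody.

For the endpoint, she divides each baseline-subtracted trace by its value at the last pulse and fits an exponential with an unconstrained floor. For the rate, she rapidly applies pH 5.25 MES saline after that pulse and fits the decay of acid-protected fluorescence at about 5 Hz. A quench at rest establishes background and exchange speed.

Typically, the raised floor disappears in 5 mM HEPES, or in methanesulfonate even at 25 mM, whereas slow acidification remains. Only the persistent change can be credited to chloride. She must verify this pattern herself, because evidence is sparse and may not extend to GABAergic or isolated vesicles.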